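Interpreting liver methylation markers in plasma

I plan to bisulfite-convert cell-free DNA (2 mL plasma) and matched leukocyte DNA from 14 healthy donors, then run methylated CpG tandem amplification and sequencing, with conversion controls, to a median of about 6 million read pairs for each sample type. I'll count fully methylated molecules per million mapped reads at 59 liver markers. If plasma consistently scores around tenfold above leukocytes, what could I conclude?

You could conclude that healthy plasma carries DNA methylated at these markers well beyond what leukocytes can explain. Given that the markers are liver-specific, the natural reading is that normal liver turnover contributes DNA to the circulation.

Because these molecules are rare, it is reasonable to ask whether deeper sequencing of one sample type could produce the gap. Here, though, both have a median of about 6 million read pairs, and you are counting molecules per million mapped reads across 59 markers, instead of scoring each as present or absent. A shallower library gives a noisier estimate, and duplicate removal can shift normalised counts somewhat, but a consistent tenfold gap would require a large, systematic imbalance. Ordinary variation in depth among 14 pairs will not produce it.

The rest of the design supports this reading. Matched leukocytes show each donor's own background in the cells that supply most plasma DNA, so inherited or age-related methylation in those cells is accounted for. The conversion controls address unconverted cytosines being mistaken for methylation, and requiring fully methylated molecules further suppresses scattered errors.

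The tenfold figure describes signal over leukocyte background. Turning it into a percentage of plasma DNA requires a liver tissue reference, and the liver's share is usually small, roughly one to several percent. In these donors, the signal represents a healthy baseline against which you could compare patients with liver injury.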